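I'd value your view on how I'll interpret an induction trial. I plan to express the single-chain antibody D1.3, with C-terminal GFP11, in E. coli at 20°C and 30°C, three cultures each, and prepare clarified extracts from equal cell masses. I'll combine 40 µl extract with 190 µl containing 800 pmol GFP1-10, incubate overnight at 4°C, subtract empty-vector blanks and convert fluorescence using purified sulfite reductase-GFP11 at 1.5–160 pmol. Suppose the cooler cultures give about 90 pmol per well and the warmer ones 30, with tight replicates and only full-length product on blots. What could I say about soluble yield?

Follow one antibody molecule through your assay. It is made, then either stays soluble or aggregates, and clarification removes it if it has joined a large aggregate. If it survives, it is diluted nearly sixfold into the cold and spends the night among GFP1-10 molecules. They outnumber it about ninefold even in your richer sample, and capture is essentially irreversible, so it has ample opportunity to be counted. Cold and dilution also make fresh aggregation less likely.

Might its tag respond differently from one on sulfite reductase? A neighbouring domain can slow access, but overnight incubation with excess partner largely evens out rate differences, and the resulting fluorophore sits inside the same GFP barrel. Any remaining carrier effect would shift the absolute amounts, but cancel between two samples of the same antibody. To erase your difference, tags made at 30°C would have to be three times less detectable despite being soluble and full-length, which is unlikely. Your blots also argue against clipped tags supplying the signal.

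The molecule is counted whether or not it has formed its disulfides and binding site, so its fluorescence establishes solubility without establishing activity.

You can therefore say that 20°C gave about threefold more soluble D1.3-GFP11 per unit cell mass. Both readings lie within your standards and correspond to roughly 2.25 and 0.75 µM in the extracts. Yield per litre also depends on the biomass harvested, and functional yield would need a lysozyme-binding measurement.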